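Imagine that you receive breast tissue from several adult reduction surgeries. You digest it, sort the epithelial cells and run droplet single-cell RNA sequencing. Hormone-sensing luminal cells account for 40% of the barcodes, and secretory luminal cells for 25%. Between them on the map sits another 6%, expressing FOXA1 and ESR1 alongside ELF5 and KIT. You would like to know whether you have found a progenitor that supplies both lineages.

Notice that those two cell types sit side by side in the duct, fastened by tight junctions. Enzymes do not always part them, and a compact pair can slip through a singlet gate. Your progenitor may be two cells.

You might object that the instrument makes too few doublets to explain so large a cluster. But its specification describes separate cells meeting by luck. With attachment, estimates can approach a third of barcodes. Nor should a shortage of epithelial-stromal doublets comfort you, since the excess falls among cells that cling together.

So take each donor separately, before integration or trajectories. Score cell cycle, and protect clusters distinguished by genes such as MKI67. Now run four tests. First, see whether UMI and gene counts exceed those of both parents. Second, see whether the cluster lacks markers separating it from both. Third, see whether DoubletFinder calls pile up there, using an expected rate of 20%, pN of 0.25 and a pK sweep for each donor.

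Fourth, build the doublet yourself. Take each parent's mean normalized expression, add the two and halve the result. Does that correlate with your cluster's mean at 0.99 or higher? Relatives resemble each other anyway, so check that the blend beats each parent alone.

If all four hold, remove the cluster and report putative doublets. For the implied overall rate, divide the mixed fraction by twice the product of the parent fractions. Here, 0.06 over 0.20 gives 30%. Preferential pairing or a large mixed cluster inflates that estimate, and an extreme answer should send you to examine digestion, ambient RNA and whether real cells are included.

Then pool the cleaned donors and repeat at 10%. Ask whether the population survives different dissociation protocols and fits lineage tracing, which in adult mice supports separately maintained lineages.

These cutoffs are practical choices and cannot exclude rare intermediates. Keep clusters with ordinary counts or their own markers, and see both programs within one cell in situ before announcing anything.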